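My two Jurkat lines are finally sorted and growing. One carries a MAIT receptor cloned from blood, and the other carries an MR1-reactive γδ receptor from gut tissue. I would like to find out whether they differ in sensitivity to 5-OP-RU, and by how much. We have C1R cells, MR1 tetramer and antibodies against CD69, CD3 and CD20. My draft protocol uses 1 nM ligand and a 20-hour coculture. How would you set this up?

The most important change is to end the coculture at 4 hours. Given 20, a less efficient receptor can accumulate as much CD69 as a better one, and even a gap of about tenfold may disappear at your dose.

1. Check that the lines have similar CD3 levels and tetramer-to-CD3 ratios.
2. Treat C1R cells with 0.0001–1 nM 5-OP-RU, since one concentration cannot give a fold difference.
3. Combine 50,000 C1R cells with 100,000 Jurkat cells per well, in triplicate.
4. Add vehicle, receptor-negative and plate-bound anti-CD3 controls, and stop everything at 4 hours. The lines should respond equally to anti-CD3.
5. Stain for viability, CD20, CD3 and CD69. Measure CD69 intensity and frequency among live CD20-negative cells.
6. Choose a response on the rising part of both curves, and divide the weaker line's required dose by the stronger line's.

This timing is not a proven optimum, so check it with a 2, 4, 6 and 20-hour pilot. Your γδ receptor need not be weaker, but if the curves overlap, look earlier or measure CD3ζ phosphorylation before declaring them equivalent.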